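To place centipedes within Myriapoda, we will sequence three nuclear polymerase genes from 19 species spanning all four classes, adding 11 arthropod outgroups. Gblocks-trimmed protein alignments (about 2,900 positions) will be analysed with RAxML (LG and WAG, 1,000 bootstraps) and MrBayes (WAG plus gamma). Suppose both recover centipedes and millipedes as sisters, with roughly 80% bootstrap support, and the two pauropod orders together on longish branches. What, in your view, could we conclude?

If this tree later proved wrong despite agreement between the analyses, I would look first at the substitution model. LG and WAG are similar, and both assume the same amino acid preferences at every site. RAxML and MrBayes also read the same alignment, so they can share a bias that bootstrapping cannot reveal.

The obvious candidate is long-branch attraction. It is unlikely to explain the two pauropod orders grouping together, since their shared anatomy independently supports that. It matters more for where pauropods attach. If they really belong beside millipedes, as morphology has traditionally suggested, attraction towards the outgroups could pull them away and leave centipedes and millipedes paired by default.

That would require enough unmodelled convergence to outweigh the signal on a deep internal branch. Conserved proteins, gamma rates, two pauropod orders and eleven outgroups all reduce the risk, and longish branches alone do not demonstrate it. It remains credible if that internal branch is short, but I would not presume an artefact. The more immediate limit is that three genes and 80% support leave room for ordinary sampling error or gene-tree conflict.

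You could conclude that these genes moderately support centipedes as sister to millipedes, and that the sampled pauropods form a clade. Present the centipede placement as a provisional hypothesis that conflicts with the traditional grouping. Before claiming more, try a site-heterogeneous model, remove the fastest sites and most distant outgroups, and test whether a millipede–pauropod tree is rejected. Simply deleting pauropods cannot distinguish those two arrangements.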